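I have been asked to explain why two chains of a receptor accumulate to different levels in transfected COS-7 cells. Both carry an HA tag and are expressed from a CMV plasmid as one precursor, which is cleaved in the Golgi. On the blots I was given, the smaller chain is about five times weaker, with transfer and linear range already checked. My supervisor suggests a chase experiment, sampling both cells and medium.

A vector can favor one coding sequence over another, so separately expressed proteins may differ for reasons that belong to their constructs. With two inserts, I would retest both in a backbone with a different 5′ untranslated region before chasing anything. My chains, however, come from one transcript and one precursor. Cleavage yields them in equal numbers, whatever the vector does to overall output. The imbalance must arise afterward, so I will go ahead with the chase and follow each chain for degradation or release into the medium.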